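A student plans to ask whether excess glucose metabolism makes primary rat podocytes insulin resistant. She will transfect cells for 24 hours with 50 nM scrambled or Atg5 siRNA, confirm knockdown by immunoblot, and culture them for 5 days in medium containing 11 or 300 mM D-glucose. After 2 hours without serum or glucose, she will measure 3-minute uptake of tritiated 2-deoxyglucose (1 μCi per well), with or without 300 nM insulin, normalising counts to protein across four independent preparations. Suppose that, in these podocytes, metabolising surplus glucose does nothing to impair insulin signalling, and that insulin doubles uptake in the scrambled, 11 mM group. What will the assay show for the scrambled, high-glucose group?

What strikes me first is the concentration. Going from 11 to 300 mM glucose adds 289 mM solute, taking the medium from roughly 300 to nearly 600 mOsm. A conventional 30 mM treatment would add only 19 mM, about 6%, which I would expect to matter little. Here the groups differ by five days of severe osmotic stress as well as by glucose supply.

Would that alter the insulin response even if glucose metabolism is harmless? Very probably. Hypertonicity on this scale shrinks cells, disrupts actin, activates stress kinases and impairs insulin signalling through Akt and transporter trafficking. Primary podocytes are also likely to detach or die in substantial numbers. Stress can raise basal glucose uptake in survivors, further compressing the fold stimulation.

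I next ask whether the final steps cancel this difference. Two hours without glucose is unlikely to reverse five days of injury. If that medium is isotonic, it also gives cells that have accumulated osmolytes an abrupt hypotonic shock, which the controls never experience. Normalising to protein corrects for the amount of material left, but cannot restore responsiveness or correct for leaky cells losing tracer. Scrambled siRNA controls only for transfection.

I therefore expect the scrambled, high-glucose group to show much less than the twofold insulin stimulation, possibly none, with low protein recovery and perhaps too few viable cells for a meaningful measurement. Basal uptake per unit protein could move either way. This would look like glucose-induced insulin resistance but would reflect osmotic injury. She should check whether 300 is a slip for 30 mM, use about 25 to 30 mM, and include a matched osmotic control, such as 11 mM glucose plus 19 mM mannitol for the 30 mM group, alongside a viability check. Under the stated assumption, insulin should then roughly double uptake in all three conditions.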